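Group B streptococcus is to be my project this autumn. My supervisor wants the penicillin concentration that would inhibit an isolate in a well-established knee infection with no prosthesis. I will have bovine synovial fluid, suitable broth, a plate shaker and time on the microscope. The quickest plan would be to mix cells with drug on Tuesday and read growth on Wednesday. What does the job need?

I know that Staphylococcus aureus in shaken bovine synovial fluid forms microscopic aggregates, then visible clumps, and can need much more antibiotic than in broth, especially when dosed late. Even those results differ between labs, and my streptococcus need not behave alike. If it does, immediate dosing would flatter penicillin. I'll therefore inspect my isolate in our fluid hourly and measure aggregates at 2, 6 and 9 hours and overnight. Without aggregates, I'll just compare fluid with broth. With them, I'll time dosing by measured size and test both sizes at matched loads.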